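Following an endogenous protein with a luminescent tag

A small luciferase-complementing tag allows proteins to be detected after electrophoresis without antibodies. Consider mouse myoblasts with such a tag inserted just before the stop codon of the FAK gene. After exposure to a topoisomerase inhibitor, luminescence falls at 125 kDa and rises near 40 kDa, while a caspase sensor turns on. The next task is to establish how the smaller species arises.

Most workers would begin by mutating candidate caspase sites. However, the tag also labels FRNK, a 40 kDa protein expressed from a promoter inside the same gene. Genotoxic stress can induce FRNK while FAK independently declines, so opposing signals in dying cells do not establish cleavage.

Test dependence on the parent first. Disrupt an upstream exon in the tagged line, preserving FRNK's transcription unit, confirm that full-length FAK is gone, and repeat the exposure. A small species that still accumulates is made separately. If it disappears, cleavage remains plausible and merits testing.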